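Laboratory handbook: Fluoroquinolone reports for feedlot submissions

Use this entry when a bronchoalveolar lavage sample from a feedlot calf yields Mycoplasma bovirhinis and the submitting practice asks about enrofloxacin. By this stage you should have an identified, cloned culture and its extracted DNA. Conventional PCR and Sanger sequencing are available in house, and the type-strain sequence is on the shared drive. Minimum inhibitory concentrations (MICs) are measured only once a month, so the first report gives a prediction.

1. Always test gyrA, parC and parC′ separately. Field isolates commonly carry the divergent homolog parC′, and type-strain primers can return normal parC while missing a substitution in the other copy.

2. Obtain primer targets from field genomes, using a ParC tblastn search with genetic code 4 and distinguishing GyrA hits. The type strain alone is insufficient.

3. Amplify 450–550 bp around GyrA position 83 and ParC position 80 (Escherichia coli numbering). These regions are conserved, so end primers on flanking differences and verify products from an isolate with both homologs.

4. Reject results lacking both homologs. Accept one absence if controls pass, because some isolates carry only one.

5. Report low susceptibility for altered GyrA Ser83 plus altered Ser80 in either homolog, since GyrA alone separates isolates poorly. Reserve higher susceptibility for those whose homologs are all wild type, and measure MICs otherwise.

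6. Include susceptible calls and calls based on ParC′ in monthly MIC runs, pursuing unexplained high values for missed copies. The rule reflects an association in Japanese isolates and does not predict cure.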